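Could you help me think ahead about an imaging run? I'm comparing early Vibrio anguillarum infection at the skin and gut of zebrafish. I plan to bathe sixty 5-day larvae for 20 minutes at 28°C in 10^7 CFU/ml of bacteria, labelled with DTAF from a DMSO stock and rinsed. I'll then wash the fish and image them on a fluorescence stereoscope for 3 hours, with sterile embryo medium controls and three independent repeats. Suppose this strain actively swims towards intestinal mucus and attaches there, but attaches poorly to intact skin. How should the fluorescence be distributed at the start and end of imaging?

Let's imagine we reach the wrong conclusion with spotless controls. Sterile medium shows us autofluorescence, but says nothing about what labelling did to the bacteria. Could we be following dead cells? DTAF reacts mainly with surface amines, and ordinary labelling generally leaves bacteria viable, with the diluted DMSO rinsed away. We would need most cells killed or immobilised to lose the live behaviour, which is unlikely without harsh conditions. Plating and a quick look at swimming would confirm that.

Could we instead mistake swallowing for homing? Five-day larvae have open mouths and drink, so even inert particles reach the gut. That contribution could be substantial, but it points the same way as our prediction. It matters only if we claim that gut fluorescence proves chemotaxis, which would need a non-motile comparison.

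So at the start we expect modest fluorescence in the anterior intestine, perhaps some around the mouth and pharynx, and only scattered specks on the skin. At three hours the gut should still dominate, with attached bacteria retained, some signal carried posteriorly, and the skin nearly dark. Total brightness should hold or fall, because we have washed away the supply and dividing bacteria make no new dye.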